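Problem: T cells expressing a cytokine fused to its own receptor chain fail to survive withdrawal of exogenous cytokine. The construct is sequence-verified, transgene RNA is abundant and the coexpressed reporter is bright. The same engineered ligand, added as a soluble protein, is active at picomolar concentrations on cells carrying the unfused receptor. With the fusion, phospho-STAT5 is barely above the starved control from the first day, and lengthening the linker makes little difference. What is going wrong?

Most likely, the ligand binds too tightly to work as a fusion. A potent ligand can barely signal when tethered while a weak one sustains survival, possibly because tight binding soon after synthesis triggers receptor degradation. That mechanism is unproven, and the reversal may not extend beyond mouse IL-2. I would consider three causes, in this order:

1. Affinity is too high. Cross weaker variants, including poor soluble agonists, with linkers of different composition. Select on reporter-positive enrichment over five days without cytokine, confirmed by Bcl-2 and dye dilution, since one pSTAT5 reading can mislead.

2. The fusion is misfolded, retained in the ER or cleaved. Predominantly intracellular, Endo H-sensitive protein indicates retention. Try a proven signal peptide, remove any leftover internal leader and check for unpaired cysteines. Replace the junction if a western blot shows a receptor-sized fragment.

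3. It reaches the surface but cannot signal. Tethering may obstruct a terminus needed for binding, or the partner chain may be scarce. Stain for the partner, then supply it or change the attachment point.

While building the variants, stain for the cytokine or an extracellular tag on intact and permeabilized cells, since RNA and reporter don't establish receptor abundance. Low protein rescued by bafilomycin suggests degradation. Also give fusion and unfused-receptor cells a 15-minute soluble ligand pulse. Restored pSTAT5 points to a faulty tether, provided the ligand cannot use endogenous receptors.

If redesign fails, coexpress the unfused receptor with secreted or separately membrane-anchored ligand, since you know that pair works, although neighboring cells may also be stimulated.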